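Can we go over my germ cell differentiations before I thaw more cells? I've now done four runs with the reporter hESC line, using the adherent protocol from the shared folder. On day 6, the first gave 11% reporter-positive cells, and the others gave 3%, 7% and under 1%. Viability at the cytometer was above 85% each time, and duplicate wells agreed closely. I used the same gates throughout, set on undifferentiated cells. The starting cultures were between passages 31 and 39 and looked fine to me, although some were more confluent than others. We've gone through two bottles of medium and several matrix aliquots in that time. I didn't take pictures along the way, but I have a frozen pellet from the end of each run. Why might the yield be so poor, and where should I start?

My best bet is variable starting cultures, since confluence affects how cells respond to BMP4. Next come ageing BMP4 or medium, then inconsistent matrix aliquots.

Thaw a low-passage vial, test for mycoplasma and passage twice. Then compare cultures harvested at about 60% and 90% confluence, each seeded at half, one and two times the protocol's density. Use fresh single-use BMP4, one medium bottle and one matrix lot thawed on ice, and photograph daily. Add wells with your old BMP4 or matrix to test those separately.

Meanwhile, run qPCR on your pellets. High SOX2 in poor runs suggests weak induction, whereas high GATA3 or FOXA2 suggests diversion towards amnion or endoderm, respectively.

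If yields stay low, titrate BMP4, check the karyotype and verify the reporter by staining for SOX17 and TFAP2C. If your protocol uses a Geltrex overlay without BMP4, check that it goes on about two hours after seeding, with ROCK inhibitor, since waiting overnight favours epiblast-like or amniotic cysts.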